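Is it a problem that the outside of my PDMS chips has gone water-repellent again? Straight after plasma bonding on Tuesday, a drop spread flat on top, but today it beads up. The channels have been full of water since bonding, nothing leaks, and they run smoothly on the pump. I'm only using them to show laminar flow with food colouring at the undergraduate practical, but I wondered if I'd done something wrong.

No, it isn't a problem, and you've done nothing wrong. Plasma makes PDMS water-loving only temporarily. Over hours to days in air, short, mobile silicone chains migrate to the surface and the treated groups turn inwards, so drops bead up again. This is called hydrophobic recovery, and it doesn't weaken the bond, which is permanent once formed.

Filling the channels straight away was the right thing to do, because contact with water greatly slows the same change inside. Keep them full until the practical, either with the ports plugged or with the chips submerged in clean deionised water, since water slowly evaporates through PDMS. If the class is more than a few days away, put them in the fridge to discourage growth. Even if the channels do become water-repellent, they will show laminar flow just as well and will only be a little more prone to trapping air during filling.

On the day, let the chips and dye solutions reach room temperature, and connect the tubing with a drop of liquid at its tip to keep bubbles out. A stubborn bubble usually clears with a little 70% ethanol followed by water. Flush out the food colouring afterwards and the chips should serve for the next class too.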